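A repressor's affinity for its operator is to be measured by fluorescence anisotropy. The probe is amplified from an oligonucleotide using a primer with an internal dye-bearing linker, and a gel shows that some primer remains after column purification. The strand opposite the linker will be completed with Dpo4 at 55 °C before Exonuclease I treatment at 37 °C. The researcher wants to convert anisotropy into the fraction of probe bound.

Anisotropy averages over all fluorescent species, so labeled byproducts dilute the binding signal. At 37 °C, leftover primer has two fates: digestion at rate D, or pairing and Dpo4 extension at rate E. Roughly E/(E + D) becomes double-stranded dimer, which resists Exonuclease I. Neither rate is known here, so make E zero. Column-purify immediately after fill-in to remove polymerase and dNTPs, restore magnesium-containing buffer, and then digest. Only undetectable primer justifies omitting that column. Support is qualitative, so verify on a gel that the probe lacks short products before titrating.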